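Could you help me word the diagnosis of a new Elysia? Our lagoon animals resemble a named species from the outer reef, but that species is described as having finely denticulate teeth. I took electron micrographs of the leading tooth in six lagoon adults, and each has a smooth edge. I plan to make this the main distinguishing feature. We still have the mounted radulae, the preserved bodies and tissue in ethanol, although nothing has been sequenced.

First establish that the difference exists. One Elysia can have a smooth leading tooth and denticles on an older tooth in the descending limb. Your six images could therefore have come from the named species.

1. Return the radulae to the scanning electron microscope, lying on their sides, and number the teeth in both directions from the leading one.
2. Photograph the full edge of every accessible, mature tooth in both limbs. Go right to the end of the descending limb, however uniform the first teeth seem. This step matters most.
3. List each position as denticulate, smooth or unscorable. Tilt apparently smooth edges, and count dirty, broken or hidden ones as unscorable.
4. Tabulate denticulate teeth out of scorable teeth by animal and limb, and treat reef specimens likewise.

If an animal shows both states, write "smooth or finely denticulate within one radula" and figure both with their positions. The edge then cannot carry your diagnosis alone. If no denticles appear, write "smooth" and give your coverage and resolution. Either way, compare tooth tips, pericardium, dorsal sinuses, reproductive anatomy and DNA before naming anything.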